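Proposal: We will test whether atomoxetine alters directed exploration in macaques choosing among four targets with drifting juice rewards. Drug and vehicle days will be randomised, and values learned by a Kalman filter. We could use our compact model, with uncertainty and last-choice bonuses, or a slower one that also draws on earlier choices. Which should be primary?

Review: The compact model settles the duration of repetition without testing it. Fits tend to explain whatever their structure excludes by misusing the parameters they have. In force microscopy of arteries, assuming a surface coat everywhere makes bare patches register as a thin coat.

Here, habitual returns to recent, well-known targets would register as uncertainty avoidance. If atomoxetine reduces those returns, a real drop in exploration could vanish from your estimate. Long repetition histories are well supported in people. For your monkeys, test the suspicion by regressing choices on several lags of choices and rewards.

I recommend the second model, since a last-choice bonus may leave perseveration uncontrolled. Represent the whole history as a decaying trace, and let the drug shift both its weight and its update rate. Compare Kalman uncertainty with a count of distinct other targets sampled since each was last picked, which can do at least as well in humans. Revert to the compact model if the update rate is near 1 in both conditions.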